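A smear of labelled RNA on a nitrocellulose membrane is supposed to mark molecules that ultraviolet light has welded to protein. With some membrane products, a fainter smear appears even when the lamp was never switched on. Nobody knows why these membranes retain free RNA, but it exaggerates the signal.

Marine microbiologists have a similar nuisance when they use fluorescent dye to identify cells making protein. Setting the cells in agarose before labelling raises the background, possibly because the gel traps dye, and dim cells go uncounted. Whatever the mechanisms, a material brought in for support ends up contributing to the result.

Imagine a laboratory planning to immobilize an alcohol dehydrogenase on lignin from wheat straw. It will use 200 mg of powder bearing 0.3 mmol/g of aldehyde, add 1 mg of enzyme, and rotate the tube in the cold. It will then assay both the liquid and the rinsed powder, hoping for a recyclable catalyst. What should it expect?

With so few anchors, much of what the enzyme meets is the support itself. Lignin occupies the position of the membrane or the gel, and it is known to bind protein without help. The liquid will probably lose nearly all its enzyme, suggesting excellent coupling, while the powder may do very little. The laboratory could wrongly decide that its enzyme cannot survive immobilization.

The imaging remedies, such as postponing the gel, won't transfer, since this enzyme has to live on its support. On lignin, economizing on reactive groups can sharply lower recovered activity. The probable reason is that the water-repelling backbone does more harm than extra chemical tethers, though the evidence is narrow.

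A better starting point is about 1.5 mmol/g, judged by the activity of the rinsed powder. A portion treated beforehand with sodium borohydride, which removes the aldehydes, will test for background binding. If that is strong and activity remains low, try a water-loving coat of polyethyleneimine.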